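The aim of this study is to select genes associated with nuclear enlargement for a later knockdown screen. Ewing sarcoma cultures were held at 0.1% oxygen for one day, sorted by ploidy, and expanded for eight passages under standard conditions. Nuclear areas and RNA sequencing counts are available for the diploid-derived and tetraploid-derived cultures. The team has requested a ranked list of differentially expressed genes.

The proposed diploid control was also hypoxic, eight passages before harvest. Such cells can gradually acquire tetraploid-sized nuclei while unexposed diploids remain stable, so the sibling contrast could cancel the signal we want. We will therefore contrast each fraction with never-exposed, passage-matched diploids, prepared and sequenced alongside them. Before ranking genes, we will verify every fraction's ploidy at the harvest passage and calculate log2(nuclear area / unexposed diploid median). Because evidence for the drift is thin, we will also image early passages to establish whether our exposed diploids changed.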